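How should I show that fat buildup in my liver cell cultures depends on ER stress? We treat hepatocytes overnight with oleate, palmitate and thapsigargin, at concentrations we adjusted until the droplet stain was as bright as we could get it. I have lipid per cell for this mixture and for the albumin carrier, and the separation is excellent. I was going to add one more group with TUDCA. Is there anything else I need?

You tuned the mixture for the brightest stain, which probably means a lot of palmitate. At such loads TUDCA can leave lipid unchanged, even though it lowers lipid in the same cells at lighter loads. Fatty acids alone may supply over half the signal, and your carrier control cannot reveal that. This only partly explains the masking. The chaperone may also be overwhelmed, but that is untested.

The most useful change is to vary palmitate.

1. Fix oleate at 25 µM and use 0, 50, 100 and 200 µM palmitate. Keep oleate throughout, since thapsigargin alone makes little lipid.
2. At every load, run fatty acids with and without 1 µM thapsigargin, each with and without 500 µM TUDCA pretreatment. Add carrier, TUDCA-only and thapsigargin-only controls, for 19 groups in triplicate.
3. At 18 hours, measure lipid per cell for fatty acids alone (F), with thapsigargin (S), and with thapsigargin plus TUDCA (R).
4. Calculate the stressor's share, (S − F)/S, and the fraction of it rescued, (S − R)/(S − F). Distrust the second figure when S is near F.
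5. Treat 0 and 50 µM as your primary comparisons. Find the lowest load where S clearly exceeds F, and confirm rescue there in independent experiments.

Check that nuclear counts hold steady and whether TUDCA lowers lipid without thapsigargin. Measure CHOP and spliced XBP1 in parallel wells at about 4 hours, before they fade. If TUDCA fails to reduce them, unchanged lipid tells you little. For a positive control in the full mixture, give 20 µM obeticholic acid 24 hours ahead.

Rescue at low loads supports an ER stress contribution at those loads, although TUDCA has other actions. The evidence for these cutoffs is narrow, so let the series establish them for your cells and albumin ratio.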